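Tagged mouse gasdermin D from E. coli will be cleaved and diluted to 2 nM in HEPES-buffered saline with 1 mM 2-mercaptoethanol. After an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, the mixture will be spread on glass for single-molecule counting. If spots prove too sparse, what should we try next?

Missing anionic lipid is the obvious worry, but the PI(4,5)P2 supplies it. Less obvious is a protective additive that dwarfs the protein in amount, which lets slight interference become substantial. In plant sections, high salt can similarly make some antibodies stain faintly, probably by weakening their binding.

Here the thin signal would suggest bad protein when 2-mercaptoethanol could be responsible. Like DTT and TCEP, at 1 mM it can keep nanomolar gasdermin D from settling stably in membranes. Not every laboratory finds this, so test it.

1. Omit reductant, exchanging the protein and caspase buffers if they carry it in.
2. Run uncleaved protein and a 1 mM reductant sample alongside.
3. Compare spots per area before fitting oligomer sizes.
4. Before protecting cysteines, test for existing S-acylation by capture with and without hydroxylamine, since E. coli expression doesn't exclude it.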